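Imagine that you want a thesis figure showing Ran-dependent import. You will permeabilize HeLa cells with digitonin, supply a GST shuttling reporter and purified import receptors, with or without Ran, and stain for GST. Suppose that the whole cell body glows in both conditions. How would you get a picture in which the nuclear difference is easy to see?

Most people would adjust the contrast and keep detergent well away from the reaction. But the background is still in the sample, and a little detergent lowers it. Put 0.01% Triton X-100 in the import mix. It probably keeps cargo from clinging to cytoplasmic remnants, and by eye it slightly outperforms 1% BSA. At that dose, nuclei still import cargo and exclude antibodies. Confirm on your own coverslips that an antibody to a nuclear protein and a cargo-sized dextran both stay out, and then make your figure with the Triton in.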